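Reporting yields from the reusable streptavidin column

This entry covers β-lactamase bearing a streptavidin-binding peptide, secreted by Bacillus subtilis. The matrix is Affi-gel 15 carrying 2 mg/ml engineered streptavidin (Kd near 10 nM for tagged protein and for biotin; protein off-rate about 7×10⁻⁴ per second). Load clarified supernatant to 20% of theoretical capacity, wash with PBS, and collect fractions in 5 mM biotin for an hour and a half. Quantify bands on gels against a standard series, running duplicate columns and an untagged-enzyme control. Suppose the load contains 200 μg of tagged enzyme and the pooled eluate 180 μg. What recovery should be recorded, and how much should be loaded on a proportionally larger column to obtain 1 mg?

The arithmetic gives 180/200, or 90%, so I need to ask whether the two gel measurements are comparable. The standard may bind stain differently from tagged β-lactamase, but load and eluate contain the same protein, so that factor cancels in the ratio when both are read within the linear range. It would affect the absolute mass only if a different protein served as the standard. The load also contains medium and other secreted proteins, and a comigrating band wouldn't cancel. However, it would need to contribute around 20 μg to shift recovery by ten percentage points, and the untagged-enzyme control should help reveal background that large. I have no reason to discount the stated 200 μg.

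Next I wonder whether elution is long enough, given the slow off-rate. At 7×10⁻⁴ per second, the half-life is about 17 minutes, and 90 minutes releases about 98% of the bound protein. Biotin at 5 mM is far above both its Kd and the roughly 0.1 mM concentration of matrix sites, so it prevents rebinding. During the PBS wash, by contrast, the largely empty column recaptures protein that dissociates. Both fit a 90% recovery.

Could biotin from the medium or a previous run occupy sites on the larger column? Proportional scaling keeps the supernatant-to-matrix ratio unchanged, and loading to 20% leaves plenty of spare capacity. Biotin also binds this variant reversibly, so the same thorough regeneration wash should restore it.

I'd record 90% recovery. To obtain 1 mg, I'd load about 1.1 mg of tagged enzyme (1/0.9 = 1.11 mg) on a column with about 5.6 times the bed volume. I'd scale the wash and elution volumes accordingly, keeping the same residence time and the full hour and a half in biotin.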